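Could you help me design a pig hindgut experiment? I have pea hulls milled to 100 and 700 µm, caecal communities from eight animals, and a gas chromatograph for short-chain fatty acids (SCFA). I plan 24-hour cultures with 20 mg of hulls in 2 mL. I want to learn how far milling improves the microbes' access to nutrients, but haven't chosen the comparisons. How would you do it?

Your nutrients arrive in a vehicle, and milling changes that too. Unless a vehicle is tested alone, its effects are booked to its contents. Tiny lipid-protein disks used to deliver a signal to mouse blood progenitors can increase cell numbers even when empty, for unknown reasons, which flatters the cargo. Your vehicle is the solid hull fragment, and a simple comparison of grinds could similarly exaggerate access.

Non-nutritive beads can give gut cultures a modest SCFA increase, larger with finer beads, that remains after 24 hours in 5% glucose. Not every lab finds this, and I can only suspect it in pigs, so measure it.

Alongside both grinds and a hull-free control, run washed glass beads of 100 and 700 µm at 0, 20, 100 and 500 mg. Give that whole series the same glucose, since starved cultures would hide the effect. Try 5%, and also a level that matches the hulls' yield. Within each animal, compare the size effect for glass with that for hulls at similar surface area, and treat any subtraction as approximate.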